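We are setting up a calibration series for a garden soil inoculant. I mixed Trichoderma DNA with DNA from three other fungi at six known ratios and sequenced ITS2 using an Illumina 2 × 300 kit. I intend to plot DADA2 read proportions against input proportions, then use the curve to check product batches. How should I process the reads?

After removing primers and read-through, apply Trimmomatic's paired-end SLIDINGWINDOW:5:20 to every library. Then filter the surviving pairs with truncLen=0, learn errors, denoise and merge. Trichoderma reads can deteriorate abruptly partway along, and their bad tails defeat filtering and merging. Your curve could therefore sit near zero even where Trichoderma dominates. Cutting off those tails rescues the pairs, provided they still overlap by 12 bases. These settings come from shorter reads, so plot your series with and without trimming. Expect only approximate agreement with DNA mass, since genome sizes and ITS copy numbers differ.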